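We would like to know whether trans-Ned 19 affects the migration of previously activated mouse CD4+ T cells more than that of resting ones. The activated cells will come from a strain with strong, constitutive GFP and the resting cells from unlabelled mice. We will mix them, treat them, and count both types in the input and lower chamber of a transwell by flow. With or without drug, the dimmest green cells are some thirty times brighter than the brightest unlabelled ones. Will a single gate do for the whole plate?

Extra background changes a percent-positive count only when it carries cells across the boundary. That is a concern with trans-Ned 19 when a weak reporter is gated close to the negatives. The drug increases green-channel signal in mouse CD4+ T cells, UV laser or no UV laser, and a negative cell that passes the vehicle cutoff gets called positive. In such an assay you would test treated cells lacking GFP before sharing a gate.

Your populations are about thirtyfold apart at their nearest edges, including in the treated wells. A boundary halfway across that space on a log axis has no cells near it, so the added signal changes nobody's assignment to the activated or resting group. You have no need for a set of gating controls at each concentration.

Select live singlets, split them at that boundary, and use counting beads to obtain absolute numbers. For each cell type, divide the number in the lower chamber by the number loaded, then compare drug with vehicle. Use the single gate for the whole plate.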